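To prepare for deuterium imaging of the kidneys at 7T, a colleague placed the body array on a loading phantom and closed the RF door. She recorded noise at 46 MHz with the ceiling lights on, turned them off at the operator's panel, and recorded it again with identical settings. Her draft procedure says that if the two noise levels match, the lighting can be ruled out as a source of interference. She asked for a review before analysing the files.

The loading, frequency and fixed settings are appropriate, but a match would not support that conclusion. The panel may stop the lamps shining without disconnecting their drivers. Both files would then carry any driver noise, and neither would show how quiet the room can be.

She needs a reference recorded with the lighting breaker off. Facilities should identify it, perhaps in the technical room, authorise its use and confirm that it spares the intercom, ventilation, oxygen monitor and emergency lights.

She should then acquire all three states in one sitting, without transmitting, and repeat them to expose drift. Alongside spectra and channel covariance, she should report each channel's standard deviation as a multiple, R, of its breaker-off value. Recovering the lost SNR takes R² times as many averages.

Her procedure should accept the panel only if panel-off is as quiet as breaker-off, which cannot be predicted for an untested room. Otherwise it should require isolation during calibration, prescans and imaging, with participants warned and monitored, and power restored before they are brought out.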